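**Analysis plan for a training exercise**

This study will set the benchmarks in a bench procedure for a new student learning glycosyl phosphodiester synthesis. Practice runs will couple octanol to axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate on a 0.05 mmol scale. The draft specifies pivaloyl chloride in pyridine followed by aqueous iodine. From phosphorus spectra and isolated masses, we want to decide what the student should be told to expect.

A quick assessment would blame missing product on the student's technique, although pyridine itself can bind this sugar's anomeric carbon, forming a major pyridinium by-product invisible to ³¹P NMR. Runs will therefore use dry 2,6-lutidine (1.2 mL), a workable substitute without a proven yield advantage, with octanol (4 equivalents) and pivaloyl chloride (4.5). Once phosphorus spectra show complete coupling at room temperature, iodine (1.5 equivalents) in 50:1 lutidine/water will follow for one hour at 0 °C. The procedure will tell the student to expect a day's coupling, sometimes two, and 30–40% isolated diester.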